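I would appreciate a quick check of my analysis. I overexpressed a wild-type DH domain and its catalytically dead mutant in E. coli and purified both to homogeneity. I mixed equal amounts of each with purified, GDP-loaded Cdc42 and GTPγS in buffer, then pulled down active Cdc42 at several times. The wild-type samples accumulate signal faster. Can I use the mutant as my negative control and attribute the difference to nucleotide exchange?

Rejecting your mutant control would be the hasty mistake here. In cells, a dead DH domain can raise Cdc42-GTP, apparently by displacing endogenous GEFs from their inhibitor, myosin II. Findings on that are mixed, so check against a tag-only control if you later move into cells. Your purified reactions contain neither myosin nor other GEFs, leaving nothing to release. Go ahead as planned. Divide pulled-down Cdc42 by input, plot it against time, and compare initial slopes across replicates. The wild-type excess over the mutant reflects catalyzed exchange.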